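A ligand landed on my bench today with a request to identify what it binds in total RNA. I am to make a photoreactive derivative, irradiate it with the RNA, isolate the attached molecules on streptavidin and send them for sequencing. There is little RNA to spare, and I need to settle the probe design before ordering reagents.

Building desthiobiotin into the probe would save handling, but the tag or linker may cling to unrelated RNA, and light would make that permanent. My target could vanish into the background while still passing a competition test.

I will therefore crosslink with a compact alkyne probe and click desthiobiotin on afterwards, accepting that roughly half the material may be lost. I will sequence against an identically treated probe lacking the ligand. Evidence for this is narrow, so I will first check by RT-qPCR that this control captures almost nothing.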